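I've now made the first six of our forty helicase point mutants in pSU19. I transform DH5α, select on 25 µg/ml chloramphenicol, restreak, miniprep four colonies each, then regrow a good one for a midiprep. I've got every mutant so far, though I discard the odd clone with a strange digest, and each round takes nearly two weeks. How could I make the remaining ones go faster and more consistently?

Your method works, so the big saving is running the remaining 34 in parallel, in one or two batches.

- Order all primers in a plate. Assuming PCR mutagenesis, use back-to-back primers, Q5 and 1 to 10 ng template, then kinase, ligase and DpnI.
- Use about 10 µg/ml chloramphenicol in plates and broth, checking that it stops untransformed DH5α. With burdensome mutants, 25 can select for host IS10 inserting upstream of pSU19's cat gene, probably boosting resistance.
- Pick two colonies straight into broth, save glycerol stocks and restreak only mixed clones.
- Replace digests with whole-plasmid sequencing, which also catches secondary mutations.
- Skip midipreps unless an assay needs them. pSU19 has modest copy number, so miniprep 5 to 10 ml.

Expect about a week per batch, with failures joining the next one. Your odd clones may be ordinary cloning errors, but check their digests: an intact insert with a backbone 1.3 kb too large suggests IS10. If they become frequent, suspect toxicity from leaky lac expression, add 0.5% glucose and grow at 30°C. If budget allows, outsource stubborn mutants, or the whole set.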